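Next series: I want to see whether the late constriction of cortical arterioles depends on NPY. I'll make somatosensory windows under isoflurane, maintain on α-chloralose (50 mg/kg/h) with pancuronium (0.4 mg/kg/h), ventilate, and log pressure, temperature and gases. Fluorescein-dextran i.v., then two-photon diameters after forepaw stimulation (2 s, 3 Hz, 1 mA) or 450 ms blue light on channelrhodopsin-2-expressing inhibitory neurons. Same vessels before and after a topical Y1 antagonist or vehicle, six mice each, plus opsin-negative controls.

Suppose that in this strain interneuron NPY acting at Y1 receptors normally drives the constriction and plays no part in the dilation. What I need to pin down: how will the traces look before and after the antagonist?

The diameter trace is the sum of a fast dilation and a slower, overlapping constriction. Roughly, dilation begins within a second and peaks at two to four seconds, whereas peptide-driven constriction dominates at five to ten seconds. Blocking the second component should therefore mainly change the tail.

One concern is that anaesthesia could itself create the undershoot by changing the balance between neuronal types. To mislead, it would have to produce a substantial Y1-independent constriction or silence NPY release. α-Chloralose generally preserves neurovascular responses, the constriction is taken here to be NPY-driven, and each vessel is compared under the same infusion. Anaesthesia may alter amplitudes, but is unlikely to change the result, and the vehicle group will reveal drift or waning isoflurane effects.

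Drug access is another consideration. With a rough tissue diffusion coefficient of 200 to 300 µm²/s, a small antagonist travels 200 µm in a minute or two and 500 µm in about ten minutes. Binding and clearance slow equilibration, but twenty to thirty minutes of exposure well above its affinity should cover surface and upper cortical arterioles, with the bath vastly exceeding receptor capacity. Blue light can also affect vessels directly, but a single 450 ms pulse at modest power should contribute little, and the opsin-negative mice measure that.

Before the antagonist, both stimuli should give a biphasic trace, with dilation of roughly 5 to 15% followed by a dip of a few percent below baseline and recovery over tens of seconds. Afterwards, dilation should retain its onset and initial rise, while the undershoot is largely or completely lost. The dilation may last longer or peak slightly higher because it is no longer opposed. Vehicle-treated vessels should remain biphasic, and opsin-negative mice should respond to forepaw stimulation but negligibly to light.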